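"Specific" usually means that nothing else was labelled in the places where somebody looked. A new tissue can hold exceptions, and I've been reading about two.

Calcein is supposed to report bone mineral in live zebrafish. On the jaw it also seeps into dead cells at the tips of skin spikes. As the tips are shed and replaced, the bone seems to lose mineral and regain it.

Cdh5-CreERT2 is supposed to mark mouse vessel lining. In placenta it also marks some of the trophoblast surrounding maternal blood, probably because Cdh5 is expressed there, and so exaggerates the fetal vasculature. Both errors take independent evidence of identity to uncover.

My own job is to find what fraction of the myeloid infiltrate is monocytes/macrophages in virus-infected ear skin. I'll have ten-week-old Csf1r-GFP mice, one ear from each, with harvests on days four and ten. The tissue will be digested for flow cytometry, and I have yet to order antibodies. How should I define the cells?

It's tempting to take GFP at its word, but infected skin has its own equivalent of the spikes and the trophoblast. Ly6G+ cells express the reporter and accumulate after monocytes, so I'd overestimate a little on day four and perhaps grossly on day ten. I can't exclude them by position, as one can on the jaw. I need a distinguishing stain, as in placenta.

F4/80, CD68 and mononuclear appearance won't supply it, because these cells can have all three, despite probably not coming from monocytes. I'll order Ly6C and Ly6G clone 1A8. I'll gate CD11b+ singlets, drop CD19+, CD90+ and NK1.1+ events, and separate by Ly6G before reading macrophage markers against fluorescence-minus-one controls. Ambiguous populations get checked in separate CX3CR1-GFP mice. I'll treat the Ly6G− percentage as a ceiling on my answer, since it can include dendritic cells and eosinophils.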